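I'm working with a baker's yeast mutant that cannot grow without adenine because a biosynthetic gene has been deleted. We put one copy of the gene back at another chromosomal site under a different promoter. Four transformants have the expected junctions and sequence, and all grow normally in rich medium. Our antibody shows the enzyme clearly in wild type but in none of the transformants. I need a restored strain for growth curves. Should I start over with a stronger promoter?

Keep the verified transformants and test their growth before rebuilding anything. Your wild-type band shows that the antibody detects wild-type amounts, but many metabolic enzymes support growth at a fraction of their usual level. Similarly, an integrative esxB/esxA complement of Mycobacterium marinum can grow about normally inside amoebae with no detectable EsxA. That precedent is narrow and cannot tell us how much enzyme your yeast needs, so check directly.

Choose three transformants and a readout time in advance. Wash the cells and start them in adenine-free medium at matched densities beside wild type and the mutant. Run at least three independent experiments, dividing each curve by its starting density. From those fold changes, calculate (transformant − mutant)/(wild type − mutant), and report all three clones with their variation between experiments. Values consistently near one mean that growth is restored.

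Separately, blot a dilution series of wild-type lysate to learn how much enzyme an empty lane could hide. Consider another promoter if rescue falls short or your project requires normal enzyme abundance.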